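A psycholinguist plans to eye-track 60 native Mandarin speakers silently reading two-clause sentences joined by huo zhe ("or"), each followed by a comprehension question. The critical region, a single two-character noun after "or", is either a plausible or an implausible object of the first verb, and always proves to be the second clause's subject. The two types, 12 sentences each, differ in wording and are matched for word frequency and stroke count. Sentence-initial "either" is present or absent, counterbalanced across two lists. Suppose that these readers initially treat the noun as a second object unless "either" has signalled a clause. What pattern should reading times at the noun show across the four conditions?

A reader who takes the noun as a second object must integrate it with the first verb, which is easy for a plausible object and difficult for an implausible one. A reader who already expects a clause treats it as a new subject, so its fit with that verb should matter little.

Differences in phrase length or wording could make one condition inherently slower. However, the measured region is always one two-character noun, with frequency and stroke count matched. Residual differences between the sentence sets could shift the plausible versus implausible comparison, but each sentence appears both with and without "either", so its inherent difficulty cancels from the interaction. Adding "either" also lengthens the sentence, moves the noun along the line and makes "or" more predictable. These side effects could speed or slow reading slightly, but would mimic the predicted pattern only if they acted substantially differently on the two sentence types, which is unlikely.

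The display matters too, because unspaced Chinese allows readers to preview a short noun and sometimes skip it. This may move part of the effect into regressions or onto the following word, but gives no reason to expect a reversal.

The expected result is therefore an interaction between plausibility and "either". Without "either", implausible nouns should take longer to read than plausible nouns, most likely in first-pass and go-past times. With "either", that difference should shrink or disappear. The implausible condition without "either" should be slowest, and the other three relatively fast and similar, allowing for a small general benefit of the cue. Any cost of abandoning a plausible object reading should arise later, when the second clause's verb reveals that the noun is its subject.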